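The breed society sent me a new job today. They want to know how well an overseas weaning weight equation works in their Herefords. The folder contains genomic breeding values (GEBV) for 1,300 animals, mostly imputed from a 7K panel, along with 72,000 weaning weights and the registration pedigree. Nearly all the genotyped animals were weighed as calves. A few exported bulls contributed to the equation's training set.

I need the genetic correlation between GEBV and weaning weight from bivariate REML. My instinct is to give the GEBV no residual, since it is only a sum of marker effects. But these genotypes are imputed and the parents come from registration forms. Errors in either produce variation that the pedigree matrix A cannot explain, and GEBV heritability could be as low as 0.4.

At 0.5, forcing independent noise into the genetic variance should take about 30% off my answer. Ignoring a positive residual covariance would push it upward. Those expectations rest on theory, and I cannot count on them cancelling. My plan is as follows.

1. I will remove the training bulls' records, retain ungenotyped relatives' weights and trace at least three generations.

2. I will fit the GEBV alone with a mean, animal effect and residual. A heritability well short of one will send me back to parentage, sample labels and imputation quality.

3. I will add weaning weight with its fixed effects, animal effect and residual, using G ⊗ A with G unstructured.

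4. I will estimate both residual variances and their covariance, since the same calves supply both observations. Starting values will be the univariate variances and small covariances, with at least 5% of GEBV variance in its residual. I will require only positive definite matrices.

5. If the data support them, I will add maternal genetic and maternal permanent environmental effects for weight. G then becomes 3 × 3, including direct–maternal and GEBV–maternal covariances.

6. I will compute accuracy as cov(a,g)/√[var(a) × var(g)], using the direct additive effects for weight (a) and GEBV (g).

Should the GEBV residual settle at zero, I can fix it near there and drop the residual covariance. Otherwise, the constrained run is just a sensitivity check. The society will get accuracy, GEBV heritability and standard errors for both.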